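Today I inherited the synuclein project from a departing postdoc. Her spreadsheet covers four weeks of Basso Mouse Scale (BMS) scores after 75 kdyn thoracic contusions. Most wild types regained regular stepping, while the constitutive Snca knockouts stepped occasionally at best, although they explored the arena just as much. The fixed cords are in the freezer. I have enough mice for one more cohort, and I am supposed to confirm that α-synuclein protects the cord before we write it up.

Simply repeating her experiment would repeat its ambiguity. A deficit of about two BMS points can coexist with better axon sparing and normal exploration in these knockouts. Their surviving circuits may just be short of dopamine drive once injury increases the need for it.

So I will use a dopaminergic drug on purpose. At days 7 and 14, both genotypes will be scored, randomized to vehicle or the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescored after 15 minutes by the same blinded pair. I will compute post minus pre for each mouse, test genotype by treatment, and note who attains plantar stepping, meaning BMS 4 or higher. I also need 10 minutes of movement time with and without drug.

If knockouts alone improve briefly without moving more, weak drive becomes the likelier reading. This approach is only lightly tested, so I want some equally impaired wild types for comparison. The recovery curve stays drug-free. Meanwhile, I will section her cords and count axons and neurons to about 600 µm from the epicentre, separately by sex.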